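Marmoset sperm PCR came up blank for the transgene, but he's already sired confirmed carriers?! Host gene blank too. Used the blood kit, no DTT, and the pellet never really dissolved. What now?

The sperm almost certainly didn't lyse. With the host gene blank too, this result says nothing about his transgene. Sperm chromatin is held together by disulfide bonds between protamines, so a blood kit needs added DTT to release the DNA.

If you kept the undissolved pellet, use that. Otherwise, wash another aliquot in PBS. Resuspend in about 200 µl of tissue lysis buffer containing SDS, add fresh DTT to 40 mM and proteinase K to about 1 mg/ml, and incubate at 56 °C with mixing for one to two hours. If material remains, add more of both and leave it overnight. Once it's dissolved, continue with the kit's binding buffer and ethanol, and elute in 30 to 50 µl.

Measure the yield fluorometrically and run both PCRs on 10 to 20 ng, alongside a known carrier's DNA and a water blank. If the carrier fails too, troubleshoot the PCR reagents. If you have DNA but only the sperm sample fails, try a tenfold dilution to relieve inhibition. If there's still no DNA, check under the microscope that the starting sample contains enough sperm.

Marmoset semen coagulum can trap sperm and clog columns, so with a fresh collection, let them swim out into warm medium for about 30 minutes and leave the plug behind.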